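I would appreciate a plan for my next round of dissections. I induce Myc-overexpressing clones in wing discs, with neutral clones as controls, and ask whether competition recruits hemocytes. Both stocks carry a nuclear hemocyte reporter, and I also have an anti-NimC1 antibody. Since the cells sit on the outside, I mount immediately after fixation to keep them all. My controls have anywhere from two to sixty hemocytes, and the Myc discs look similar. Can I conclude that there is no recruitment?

You cannot conclude that yet. Every disc picks up loose hemocytes from the hemolymph, and keeping them all can conceal a smaller, more firmly attached population. You need to find the amount of washing that separates the two. Expect neutral discs to shed more cells than Myc discs. Although that looks like a handling bias, it is the readout.

1. Count with your nuclear reporter, since antibody staining adds many washes. If you need NimC1, tally every wash and agitated incubation between fixation and mounting, and check the whole procedure against the reporter.

2. Fix for 30 minutes at room temperature in 4% paraformaldehyde.

3. Take three or four 10-minute washes in PBS with 0.1% Tween-20 as your starting point. Rotate gently, because soaking may leave loose cells behind and rough treatment removes recruited ones too.

4. Put most of your effort into calibration. Mount both genotypes after zero, one, two, three, four and five washes, and after any full staining procedure. Include a condition known to recruit, and plot counts per disc against wash number.

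5. Select a point where neutral discs consistently carry only a few cells and the positive control carries clearly more. Keep those conditions for an independent experiment.

6. Compare any negative result with the plot. High, scattered controls suggest underwashing. If even the positive control is nearly bare, suspect overwashing.

7. Measure hemocyte nuclear areas, starting with your existing images. Flattened cells should show larger areas, so look for a second, larger size class on Myc discs. This check requires no detachment.

8. Report wash-resistant hemocytes per disc, with wash number, duration and agitation. This does not give the total touching the disc in a living larva.

Other labs have had mixed results, so let your calibration decide whether this works for your stocks. Force may matter as much as wash number, and the tighter grip is inferred from retention and nuclear shape.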